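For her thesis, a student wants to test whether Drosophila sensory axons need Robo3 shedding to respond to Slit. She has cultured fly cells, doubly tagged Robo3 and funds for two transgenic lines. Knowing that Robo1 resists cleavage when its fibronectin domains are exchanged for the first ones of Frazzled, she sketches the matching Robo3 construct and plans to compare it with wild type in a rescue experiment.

Why could her comparison mislead? In culture, this Robo3 chimera remains cleavable and loses detectable binding to RPTP69d, which increases surface Robo3. Weak rescue could reflect poor surface presentation, although its behavior in flies is unestablished.

What should she build? She should locate the cut by sizing deglycosylated fragments against truncations, then try small edits there.

Which candidate deserves a fly line? She needs one with reduced fragment / (fragment + full length), less released ectodomain, retained Slit and RPTP69d binding, and a normal RPTP69d-driven rise in its surface-to-total ratio.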